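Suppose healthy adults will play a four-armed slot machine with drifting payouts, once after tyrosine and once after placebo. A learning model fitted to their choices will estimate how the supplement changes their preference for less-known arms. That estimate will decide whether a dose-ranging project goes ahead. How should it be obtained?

Choices reflect learned value μ, unfamiliarity U and repetition H, giving P ∝ exp[β(μ + φU + ρH)] with fitted weights. Each choice leaves a fading trace, so, from zero, H ← H + α(chosen − H), where chosen is 1 or 0. Fixing α = 1 remembers only the last choice.

In healthy adults on this task, that restriction puts tyrosine's φ shift near zero. Estimating α fits better and gives a borderline decrease.

Therefore fit both. If they disagree, plan from the trace estimate provided it predicts better and separates simulated exploration and repetition shifts. Otherwise, base the decision on both estimates.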